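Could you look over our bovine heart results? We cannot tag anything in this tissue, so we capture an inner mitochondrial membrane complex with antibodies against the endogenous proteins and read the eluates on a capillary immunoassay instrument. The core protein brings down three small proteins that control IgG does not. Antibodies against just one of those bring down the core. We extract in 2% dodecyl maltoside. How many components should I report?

Counting only two-way partners is conventional, but it could cost you two genuine components. Capture can fail from one side even within a stable assembly, possibly because an epitope is covered.

Base your count on whether the proteins travel together. Run mild mitochondrial extracts on native PAGE and probe neighboring lanes for the core and each small protein.

Your 2% detergent is my biggest concern, as it may peel off a component and leave everything else together. Work downward through 1%, 0.3%, 0.1% and 0.05% before rejecting anything or changing antibodies.

Antibodies can also give spurious bands of complex-like size. Tagged experiments reveal these with untagged cells. Your equivalent is material lacking the antigen, such as a bovine knockout cell line.

Report each protein that consistently runs with the core, since you already have specific precipitation one way. List any that never do as associated.

This has not held uniformly across labs. Verify first that your complex stays whole on the gel and that an accepted subunit tracks with it.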